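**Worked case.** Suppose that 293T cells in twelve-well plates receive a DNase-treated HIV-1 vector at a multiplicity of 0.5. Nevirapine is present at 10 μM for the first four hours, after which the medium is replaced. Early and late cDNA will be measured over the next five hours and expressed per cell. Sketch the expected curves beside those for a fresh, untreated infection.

**Solution.** The sketch depends on what an interrupted process does once the interruption ends. An experimenter controls the fluid around the cells, but neither the drug level within them nor the condition of the waiting complexes. Recovery can therefore trail well behind removal.

Here it is tempting to picture particles queuing for four hours and then making cDNA together. That would put the curve far too high. The relative rate is about 1/(1 + C/K), with K near 0.1 μM, so retaining just 1% of the dose would halve it. Particles may also decay while waiting, although even a model allowing for decay predicts too much recovery. The actual cause is unresolved.

Synthesis remains suppressed after this pulse. For the first few hours, draw a flat or gently rising line, shallower than the untreated culture's initial rise, with late products more depressed than early ones. To put numbers on the sketch, sample untreated, pulsed and continuously treated wells at washout, hourly and much later, changing the medium in all three. Scale everything to one untreated reference, because dividing each curve by its own maximum conceals incomplete recovery.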